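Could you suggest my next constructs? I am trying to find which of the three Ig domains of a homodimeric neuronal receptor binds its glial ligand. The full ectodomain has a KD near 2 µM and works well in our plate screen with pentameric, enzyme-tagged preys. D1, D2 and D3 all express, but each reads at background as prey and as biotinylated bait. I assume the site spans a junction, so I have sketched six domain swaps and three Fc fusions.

Hold the cloning and put your three existing baits on a surface plasmon resonance (SPR) chip. A domain can be blank in both plate orientations and still bind there about as tightly as the full ectodomain. So far, you know only that the plate detected no binding.

Cutting up the receptor may break its dimer, which a pentamer tag need not restore. A chip might allow pairing again, and it reports binding without washes. Both explanations are unproven.

1. Capture about 150 response units of biotinylated tag alone on a streptavidin chip as your reference.
2. Load D1, D2, D3 and the full ectodomain on separate surfaces, over several chips if necessary. Use target capture = reference capture × construct mass / reference mass.
3. Gel-filter monomeric ligand immediately before use, because aggregates and multimers exaggerate affinity.
4. Inject about 0.2 to 20 µM, at 20 µl/min for equilibrium and 100 µl/min for kinetics.
5. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is ligand concentration. Compare each KD and dissociation rate with those of the immobilised full ectodomain.
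6. Compare fitted Rmax with captured response × ligand mass / fragment mass. A shortfall with a normal KD suggests that only part of the protein is active.
7. Retest negatives at higher density with a matched reference.
8. Check that duplicate injections superimpose after regeneration, and repeat with new preparations.

If one domain binds specifically and saturably with a KD near the intact value, it holds the main site, although dimerisation could still be required. If none does, check folding and oligomeric state, then make D1–D2, D2–D3 and your Fc fusions.

The evidence for this kind of recovery is thin, so I cannot give you odds, but you can find out with fragments you already have.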